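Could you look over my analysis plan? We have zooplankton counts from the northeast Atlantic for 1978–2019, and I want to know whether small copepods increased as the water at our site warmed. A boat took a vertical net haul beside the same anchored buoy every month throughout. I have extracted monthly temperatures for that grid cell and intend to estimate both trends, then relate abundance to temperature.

The usual approach is to fit seasonally adjusted trends and read them as change through time, and its flaw is that changes in sampling position can masquerade as such change. On shifting open-ocean shipping routes, the bias can cancel or reverse the entire warming signal, even with latitude included. Those records call for fitting one temperature model to both the sampled cells and the full regional grid, then comparing slopes.

Your hauls, however, all came from beside one buoy, every month, and your question concerns that site. There is no route drift, so proceed as planned.

1. Fit temperature = month effect + b × year + error. Latitude is constant and needs no term.
2. Fit copepod abundance with the same predictors, using a suitable count model that accounts for volume filtered.
3. Relate abundance to temperature with month effects, and see whether the association survives adding year.
4. Allow for serial correlation when calculating intervals.

Report the results as trends and associations at your station, remembering that two shared trends alone do not establish cause.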